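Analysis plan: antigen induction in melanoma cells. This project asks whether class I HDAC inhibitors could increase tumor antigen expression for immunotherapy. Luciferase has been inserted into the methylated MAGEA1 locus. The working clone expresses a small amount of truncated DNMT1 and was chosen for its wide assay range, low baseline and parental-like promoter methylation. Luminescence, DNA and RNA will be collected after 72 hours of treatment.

The primary comparison will be between the working clone and parental reporter cells. Similar methylation does not make them interchangeable. Reduced, truncated DNMT1 can leave a methylated gene primed, possibly through poor recruitment of histone-modifying repressors, so the clone alone could overstate single-agent activity by about an order of magnitude.

Both lines will receive a mocetinostat series spanning 300 nM, with tazemetostat and decitabine series as references. Fold induction will equal treated luminescence divided by the same line's vehicle luminescence. Claims about melanoma with intact DNMT1 will rest on the parental response only.

Methylation will be a separate endpoint, measured by promoter bisulfite sequencing. We anticipate that histone-directed drugs will induce the clone without altering methylation, whereas decitabine will lower methylation and induce more strongly. Induction without methylation loss will be provisionally classed as chromatin-mediated, pending qPCR of additional methylated genes and ChIP for H3K27ac gain or H3K27me3 loss.

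Because these expectations derive from one colorectal background and one allele, no effect size will be assumed for melanoma.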